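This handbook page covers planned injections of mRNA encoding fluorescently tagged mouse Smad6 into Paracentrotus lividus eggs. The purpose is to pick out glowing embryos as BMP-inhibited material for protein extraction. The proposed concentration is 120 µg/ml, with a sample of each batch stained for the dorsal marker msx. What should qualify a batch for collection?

1. Set aside the familiar dose limits, which may not transfer to this construct. In this urchin, ordinary smad6 mRNA mimics BMP knockdown below about 180 µg/ml, but above about 220 it also suppresses Nodal targets, spreading ciliary band gene expression throughout the ectoderm.
2. Stain injected embryos and uninjected siblings for both msx and the Nodal target chordin, because unwanted Nodal inhibition would also remove msx.
3. If chordin weakens, try less mRNA, or use a morpholino against the BMP receptor Alk3/6.
4. Collect only batches with normal chordin and no msx.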